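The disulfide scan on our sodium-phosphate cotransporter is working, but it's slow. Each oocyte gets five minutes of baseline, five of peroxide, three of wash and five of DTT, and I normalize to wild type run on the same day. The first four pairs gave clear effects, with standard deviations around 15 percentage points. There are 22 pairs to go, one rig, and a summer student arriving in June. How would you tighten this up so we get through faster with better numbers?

I would move the oxidation off the rig for the screen. Incubate batches in your usual peroxide or buffer for five minutes, wash, and record just the phosphate-evoked current, staggering treatments to keep the delay constant. That should take about four minutes per cell instead of eighteen. Because expression varies, measure each oocyte briefly beforehand too, keeping them in numbered wells and giving buffer controls the same two impalements.

Validate this on one or two of your established pairs. If reimpalement adds too much scatter or time, stay with continuous recording, trim each step to where your existing traces plateau, and reserve DTT for responders.

For better numbers, express each cell relative to its own baseline at a fixed voltage and saturating phosphate. Keep same-day wild type as a separate comparison, since dividing by a small, noisy control group adds error. Make peroxide fresh and fix leak and minimum-current cutoffs in advance.

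With your scatter, five cells give a standard error near seven points, enough to screen for effects of about 30. Give hits, including your first four, the full reversal protocol, both single mutants and a second frog. Peroxide can irreversibly oxidize an unpaired cysteine, inflating an effect normalized to wild type. If a single mutant shows extra loss that resists DTT, try 1 µM copper sulfate for about 40 seconds. It may be cleaner and faster, but may not suit your transporter, so check it on wild type, a known pair and its singles. Try DTT alone on apparent negatives, which may already be crosslinked.

Prepare the cRNAs before June, and have the student reproduce a known pair, then handle incubations while you record.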